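Anyone growing blood vessels on a chip would assume that more medium from tumour cultures makes a better tumour model. The markers do climb. But at half strength or above, the vessels become so distorted, probably from overstimulation, that fluid no longer passes reliably.

People studying DNA repair in frog egg extract meet something similar. They stack Cas9 nicking sites to get more breaks, and can lose the very repair they came to measure, probably because Cas9 stays in the way. In each case, one step gains while the experiment loses.

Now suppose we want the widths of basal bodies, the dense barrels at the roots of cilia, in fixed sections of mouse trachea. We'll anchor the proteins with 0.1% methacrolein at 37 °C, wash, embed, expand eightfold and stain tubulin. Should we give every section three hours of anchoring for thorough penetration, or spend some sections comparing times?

The first choice maximises an intermediate step, and whenever you do that, side effects may overtake the gain. Anchoring time is our dose of medium or our number of nicks, and faithful swelling is what we could lose, leaving barrels that seem too narrow. These cases share only a pattern, and tissue adds a complication, because reagent needs time to get in.

So compare times. In cultured cells, centrioles expand best after just 7–10 minutes of this treatment. Twenty minutes costs about 15% of their width and three hours a third, probably through overfixation. Those times aren't established for tissue. Try 3, 7, 10 and 20 minutes beside your long incubation, washing promptly. Measure about 20 end-on barrels in each, and keep the time at which staining is continuous and expanded width over known native width matches the gel factor.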